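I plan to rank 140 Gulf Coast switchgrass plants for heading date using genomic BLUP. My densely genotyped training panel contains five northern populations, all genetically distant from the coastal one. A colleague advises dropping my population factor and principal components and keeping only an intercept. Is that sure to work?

Yes, as protection against the losses those terms cause. Within an unseen switchgrass population, the factor typically reduces the prediction-phenotype correlation by about 0.05, and components occasionally take up to 0.4. Random cross-validation conceals both. Dropping them sacrifices about 0.02 at most, although coastal accuracy could still be poor.

Labs report differing results, so withhold each northern population in turn and compare the three models within it. Unless a structure term wins consistently, follow your colleague's advice.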